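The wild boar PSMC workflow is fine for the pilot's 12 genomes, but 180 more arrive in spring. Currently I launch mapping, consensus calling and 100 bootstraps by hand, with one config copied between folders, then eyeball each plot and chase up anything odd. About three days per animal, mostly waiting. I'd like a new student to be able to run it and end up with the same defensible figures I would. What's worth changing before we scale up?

The biggest gain is to move everything into Snakemake or Nextflow and turn your judgement of the plots into written checks. Run serially, 180 animals would take 540 days, whereas a cluster should manage them in weeks. I'd choose Snakemake unless your group already uses Nextflow.

- Replace the copied configs with one version-controlled config and a sample sheet. Pin software in a container, and fix the reference, masks, mutation rate and generation time.

- Check samples before PSMC. Report depth, mapping rate, callable fraction, heterozygosity and runs of homozygosity. Flag animals below about 18x or above 25% missing, and screen for domestic pig ancestry with PCA or ADMIXTURE, since introgression distorts curves.

- Standardise filters. Reasonable defaults are repeat-masked autosomes, mapping quality 30, base quality 20, and depth between one third and twice each animal's mean, with a floor of about 10. Downsample one good genome to show what lower coverage does.

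- Settle PSMC settings on the pilot, starting with -N25 -t15 -r5. Run every genome with -p "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6", as splitting the first interval can remove a false recent peak in one animal and create one in another. Score spikes as a recent interval's Ne divided by its higher neighbour's, and record and use each animal's least spiky pattern (unsplit if all are clean). There is no validated cutoff, so check the choices by eye on the pilot. Keep the alternatives for a supplement, and confirm recent differences between animals under a shared pattern.

- Run bootstraps as parallel jobs with recorded seeds and each animal's chosen pattern, after QC. Doing everyone means 18,000 runs, so if computing is tight, bootstrap a few animals per population, chosen by a rule set beforehand.

- Generate plots automatically, overlaying each animal on its population. Write a page on what to do about each flag, using oddities from the pilot, and log every exclusion.

Budget storage early: at 20 to 30x, expect roughly 5 to 10 TB of BAMs alone, so keep CRAMs and delete intermediates automatically. Saving gVCFs is also worthwhile if you may want SMC++ later.

Before spring, have the student reproduce the 12 pilot genomes from the README alone. Wherever they need to ask you something, the instructions need another line.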